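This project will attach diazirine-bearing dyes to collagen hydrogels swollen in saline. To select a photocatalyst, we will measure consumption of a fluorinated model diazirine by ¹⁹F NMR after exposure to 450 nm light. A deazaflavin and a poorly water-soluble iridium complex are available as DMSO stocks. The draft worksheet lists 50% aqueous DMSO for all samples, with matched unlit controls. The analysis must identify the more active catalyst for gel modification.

A ranking taken straight from that worksheet would undersell deazaflavin, which turns DMSO into dimethyl sulfone when lit and thereby hastens its own decay. We will therefore assay it in phosphate-buffered saline, pH 7.4, containing just the 2% DMSO delivered by the stocks. The iridium will stay in 50% DMSO, with the reverse pairings added if material allows. Conversion will be compared at 1, 2, 5 and 15 minutes. Buffer results will carry most weight because the gels are aqueous. The penalty's size is poorly established, so deazaflavin in both media will provide our own estimate.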